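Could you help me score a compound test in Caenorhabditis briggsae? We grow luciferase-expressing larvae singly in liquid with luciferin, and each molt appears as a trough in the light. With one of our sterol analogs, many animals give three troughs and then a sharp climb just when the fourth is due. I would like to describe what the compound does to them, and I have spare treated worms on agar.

Most people would score vulval bursting and check the spare worms. However, a climb replacing a trough can mark a living animal's failure to shed its pharyngeal cuticle, which may happen only in liquid. Stop a run after the climb and recover worms from the wells, including treated ones with normal traces. Match each to its record. Using Nomarski optics, look for old cuticle attached at the mouth plug or a partly extracted pharynx, and check for tissue outside the vulva. The evidence comes from one C. elegans genotype, so let your animals' anatomy decide.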